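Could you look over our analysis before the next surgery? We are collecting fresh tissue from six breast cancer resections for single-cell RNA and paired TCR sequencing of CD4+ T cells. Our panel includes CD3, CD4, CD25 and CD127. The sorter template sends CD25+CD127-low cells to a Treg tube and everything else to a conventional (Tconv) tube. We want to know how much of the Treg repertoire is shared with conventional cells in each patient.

Change the template first, because it puts CD25+CD127+ cells in your Tconv tube. In blood they are mostly conventional, but in breast tumors they can resemble activated Tregs and carry many of the same clones. You could end up scoring sharing between two Treg-like populations as sharing between lineages.

1. Collect three populations: CD25-negative with any CD127 level, CD25+CD127-low, and CD25+CD127+. Keep the last, since it may be an intermediate. For small specimens, index-sort all CD4+ T cells, which records each cell's staining alongside its RNA and TCR.
2. Provisionally label the double-positive cells activated and Treg-like. Look for FOXP3, IL2RA, CTLA4, TIGIT and ENTPD1, the tumor Treg genes CCR8, LAYN, MAGEH1 and IL1R2, and the activation genes TNFRSF4, TNFRSF9 and TNFRSF18. IL7R should be detectable but below Tconv levels.
3. Test that label against both other populations from the same tumor, cell by cell. These genes should separate them from Tconv, though perhaps not from Tregs. High CD40LG, TCF7 and ANXA1 without the Treg program would favor conventional identity.
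4. Inspect the CD25+CD127-low gate for cells with little FOXP3 and high CXCL13, PDCD1 and IFNG. Flag their identity as uncertain.
5. For each patient, calculate all three pairwise Morisita–Horn similarities as 2Σpq/(Σp² + Σq²), where p and q are a clone's frequencies in the two populations. List clones common to all three, and sum the within-Treg frequencies of clones shared with each other population. Pool populations only as a sensitivity analysis.
6. Measure sort purity. Contamination of 1–3% can explain a clone that dominates one tube and is rare in another.

This expectation rests on few tumors, so your own expression check matters. These data will not establish suppression or the direction of any conversion.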